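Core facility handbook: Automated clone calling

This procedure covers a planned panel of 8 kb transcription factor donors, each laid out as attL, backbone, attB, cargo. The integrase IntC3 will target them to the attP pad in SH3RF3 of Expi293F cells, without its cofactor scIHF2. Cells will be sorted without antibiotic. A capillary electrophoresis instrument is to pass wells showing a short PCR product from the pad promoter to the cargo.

Configure the instrument to recognize insertion through either recombination site, attL or attB. With scIHF2, antibiotic selection and an 11 kb antibody donor, targeted clones at this pad mostly carry the whole plasmid via attL. Your conditions could shift that balance, but every such clone would fail the proposed rule.

1. Predict peaks for attL, attB and backbone-free insertion. The attL product reads promoter, attP, backbone, attB, cargo, attL, which pushes the original primers far apart.

2. Run promoter-to-backbone and promoter-to-cargo PCRs on the pool to learn which routes occur. Include parental and attB-only integrant controls.

3. Sequence the products, since size alone cannot establish a junction, and score wells for each confirmed route.

4. Verify both ends, internal order and copy number in passing clones, because partial inserts can give correct peaks.

A new user may ask, "Why would attL win, and does the reason change our procedure?"

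The cause is unsettled. IntC3 might prefer attL, or further recombination might remove attB insertions. These reactions detect what remains in the genome under either explanation, so run both for every donor.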